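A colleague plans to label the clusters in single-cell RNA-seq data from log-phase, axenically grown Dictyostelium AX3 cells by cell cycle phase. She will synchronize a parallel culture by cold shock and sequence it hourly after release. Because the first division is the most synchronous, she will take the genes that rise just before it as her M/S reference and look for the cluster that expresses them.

The time course is useful, but that reference can match her unsynchronized cells poorly. In these cultures, cytokinesis-cluster markers are enriched for genes peaking 5–7 h after release, ahead of the second division at around 8 h. Growth markers match about 3 h, near the first division, as do most ribosomal protein genes. Few cytokinesis markers rise at 1 h, although that observation is unquantified and rests on one time course.

She should begin with 5–7 h for late G2/M/S and 3 h for growth. First, she should plot mitotic genes, ribosomal protein genes and cluster markers beside hourly division counts. Next, she should bin genes by peak hour and run a hypergeometric test of each cluster's markers against each bin, looking for mitosis annotations in the later match and translation annotations in the earlier one. Finally, she should validate the labels against cells staged by a PCNA reporter and time since division.

If cytokinesis markers rise similarly before both divisions, her original reference is usable too. If they rise mainly before the second and ribosomal genes peak near the first, she should use 5–7 h against 3 h.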